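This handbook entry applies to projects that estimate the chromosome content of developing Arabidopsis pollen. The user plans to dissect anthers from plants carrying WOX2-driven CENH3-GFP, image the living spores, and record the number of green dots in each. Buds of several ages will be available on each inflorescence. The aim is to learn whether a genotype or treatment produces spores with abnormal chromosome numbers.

A hurried count can assign one chromosome to a normal spore. Meiocytes, tetrad spores and young microspores typically show one native green dot, which vanishes at the mid-uninucleate stage.

1. Image nontransgenic and diploid reporter plants identically across stages, since findings vary among labs.
2. Require dot-free controls, mostly five dots in reporter nuclei, and never more, to exclude false signals. Try late uninucleate spores first.
3. Compare samples against the diploid distribution, because counts run somewhat low.
4. Count at the stage that passes. If none does, use chromosome spreads.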